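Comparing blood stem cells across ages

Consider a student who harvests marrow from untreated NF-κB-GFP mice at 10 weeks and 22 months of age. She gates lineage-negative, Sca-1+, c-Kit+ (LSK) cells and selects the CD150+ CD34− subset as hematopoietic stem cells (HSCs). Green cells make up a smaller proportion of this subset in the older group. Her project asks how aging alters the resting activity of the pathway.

It is tempting to read this as declining activity, but the same result can occur when activity increases. A reporter may overlook mild, sustained signaling, while an intensely activated old HSC may differentiate and disappear from the subset.

The student should answer her question with the cells' own molecules. She measures phospho-p65 (Ser536) in fresh LSK cells, together with Il6 mRNA and surface IL-6R and TLR4 in HSCs. Only a fall in these justifies concluding that signaling declines.

Three further comparisons help explain the GFP result. A shortfall in old HSCs relative to CD34+ LSK progenitors suggests selective departure. Comparable induction at both ages after eight hours with LPS and Pam3CSK4 argues against a silenced reporter. Finally, replating sorted HSCs tests self-renewal, with the deficit defined as one minus the ratio of GFP+ to GFP− secondary colonies. A larger deficit with age supports loss of activated cells.

This account rests on one reporter line, and neither mechanism has been shown directly. A more sensitive reporter could test for missed activity, and fate tracing could test for departure.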